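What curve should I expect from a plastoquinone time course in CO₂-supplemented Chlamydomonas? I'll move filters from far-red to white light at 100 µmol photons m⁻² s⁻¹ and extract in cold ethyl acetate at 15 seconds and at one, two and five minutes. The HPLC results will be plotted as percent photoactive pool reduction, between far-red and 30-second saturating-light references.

Most of your time points lie beyond the duration of the treatment that defines your axis. Such an axis assumes that the amount of material taking part is fixed. If an idle reserve is gradually drawn in, later points include something that the calibration never counted.

For plastoquinone, storage pools probably supply that reserve. The exact shape is hard to predict, but don't count on a plateau below 100%. The bright reference reduces approximately half of the cell's plastoquinone, while five minutes at your intensity can reduce two-thirds, or roughly 160% on your axis, depending on strain and culture. It would be easy to dismiss that late rise as drift.

The reference isn't an upper bound, and a matching DBMIB control wouldn't make it one. Plot the reduced fraction of total plastoquinone as your main graph, dividing each plastoquinol signal by that of an aliquot given 5 mM NaBH₄. Draw the two references as horizontal lines, and follow total plastoquinone per cell to check for new synthesis. Put the normalized values on a secondary axis, call them an index, and extend that axis well past 100%.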